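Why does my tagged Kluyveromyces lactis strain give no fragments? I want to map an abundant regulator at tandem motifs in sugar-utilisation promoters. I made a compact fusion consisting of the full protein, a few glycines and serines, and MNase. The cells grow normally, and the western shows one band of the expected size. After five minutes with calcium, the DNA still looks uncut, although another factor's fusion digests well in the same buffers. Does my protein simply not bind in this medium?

You cannot conclude that yet. Growth and a western do not establish that the nuclease can touch DNA. Look at a structure prediction: if a domain lies between the DNA-binding region and your tagged end, those few glycines and serines may leave MNase stranded.

Rebuild with the standard linker of about 33 residues, followed by mature MNase (residues 83–231). Include the triple FLAG and cloning residues, since they are part of the tether. Then run old and new strains together, with and without calcium, alongside free nuclear MNase. In budding yeast, a working fusion of an abundant factor gives a smear at around 2.5 minutes, while the free enzyme barely does. Treat that timing as a starting point for your species.

You may sacrifice no resolution, because a shorter linker does not reliably sharpen cuts. If cleavage is still absent, or its pattern does not suit your tandem motifs, tag the other terminus.

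Insufficient reach is only a likely explanation, drawn from a handful of Saccharomyces proteins. The paired gel will show whether changing the linker fixes yours.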